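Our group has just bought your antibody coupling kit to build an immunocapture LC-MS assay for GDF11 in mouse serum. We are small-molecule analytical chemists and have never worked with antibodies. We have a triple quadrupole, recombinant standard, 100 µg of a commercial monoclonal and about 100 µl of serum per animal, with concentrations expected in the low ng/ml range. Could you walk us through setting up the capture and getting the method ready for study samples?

Plan to capture GDF11 on beads, digest it and quantify a unique peptide. Mature GDF11 is about 90% identical to the more abundant myostatin, so first digest your standard and select two distinguishing peptides, with three transitions each. Order isotope-labelled versions.

Check that your antibody recognises mature GDF11 and is free of BSA and, for amine coupling, Tris, glycine and azide. Couple about 20 µg initially, following the kit instructions. Start at 1 µg per sample, testing 0.5 to 2 µg. You will probably need more antibody for the study.

Acidify 50 µl of serum to about pH 2.5 for 30 to 60 minutes to release binding proteins, then neutralise, dilute to 500 µl and add beads immediately. Rotate overnight at 4 °C. Wash twice with PBS containing 0.05% CHAPS and three times without detergent, never letting the beads dry. Elute with 30% acetonitrile containing 0.1% TFA, dry, and redissolve in 50 mM ammonium bicarbonate. Reduce (5 mM DTT, 60 °C, 30 minutes), alkylate (15 mM iodoacetamide, 30 minutes, dark), add labelled peptides and digest overnight with 0.5 µg trypsin at 37 °C. Use low-binding plastics throughout.

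An antibody that looks specific on a Western blot, where proteins are unfolded, may still capture myostatin in solution, so monitor a peptide unique to myostatin too. Run the capture on recombinant myostatin (about 200 ng/ml in BSA/PBS), alone and with a low GDF11 spike. Capturing both is acceptable if myostatin alone gives no GDF11 signal and GDF11 recovery holds in the mixture.

Take calibrators (0.5 to 50 ng/ml in BSA/PBS) through the whole procedure. Using pooled serum, verify parallelism, spike recovery, stability and myostatin interference, aiming for accuracy and precision within 20%. If signal is weak, spike before and after capture: poor recovery calls for more or different antibody, while good recovery points to microflow LC for sensitivity.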